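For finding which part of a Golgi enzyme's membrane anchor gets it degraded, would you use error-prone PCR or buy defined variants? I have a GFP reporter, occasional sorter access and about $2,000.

I'd buy defined variants. Across such a short anchor, error-prone PCR gives mostly unchanged clones or a biased set of substitutions, and needs repeated sorting and sequencing. About 25 designed constructs can be read on an ordinary analyzer.

1. Swap the cytoplasmic tail, transmembrane segment and luminal stem separately with those of a stable Golgi enzyme of the same topology. Make the reciprocal swaps too, to test sufficiency. Include an equal-length polyvaline helix with native flanks, since a swap or point mutation might block degradation without removing the signal. If that version reaches the Golgi and is still degraded by the same route, scan the flanks first.

2. Scan the responsible region in blocks of three or four residues, using leucine within the membrane and alanine outside it or in place of existing leucines. Keep the length constant, since it affects Golgi retention.

3. Make about ten single substitutions in the blocks that matter, starting with polar residues and glycines.

Allow roughly $50 per construct for a gene fragment or primers, cloning and sequencing, leaving about $750 for follow-up. Normalize GFP to mCherry expressed from the same transcript, preferably through a downstream IRES so the short N-terminal tail stays intact.

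Image every stabilized variant and confirm the best with a cycloheximide chase, because a protein that has moved to the ER or cell surface can escape degradation with its signal intact. If the blocks give no clear answer, a small synthesized saturation pool and a two-bin sort would be the next step.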